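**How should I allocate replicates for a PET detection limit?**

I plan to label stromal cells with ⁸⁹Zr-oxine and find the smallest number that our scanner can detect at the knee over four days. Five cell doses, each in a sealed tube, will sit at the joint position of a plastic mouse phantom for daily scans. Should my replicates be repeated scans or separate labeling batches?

**Best answer**

Before allocating anything, ask whether activity will still represent the starting cells after several days. A label that escapes its carrier can accumulate elsewhere and be counted as more carriers. In living mice, zirconium from dying cells circulates and lodges in bone, which is why such studies benefit from deferoxamine before injection and throughout imaging.

That error needs a route out and somewhere to collect. Your tubes are sealed, so even metal from dead cells stays in the volume being measured.

Go ahead with an ordinary dilution series, without chelator. Use separate labeling batches as replicates, say three, since rescanning captures only measurement noise. Record activity per cell for each batch, include a blank tube, and report the detection limit in the phantom for each day.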